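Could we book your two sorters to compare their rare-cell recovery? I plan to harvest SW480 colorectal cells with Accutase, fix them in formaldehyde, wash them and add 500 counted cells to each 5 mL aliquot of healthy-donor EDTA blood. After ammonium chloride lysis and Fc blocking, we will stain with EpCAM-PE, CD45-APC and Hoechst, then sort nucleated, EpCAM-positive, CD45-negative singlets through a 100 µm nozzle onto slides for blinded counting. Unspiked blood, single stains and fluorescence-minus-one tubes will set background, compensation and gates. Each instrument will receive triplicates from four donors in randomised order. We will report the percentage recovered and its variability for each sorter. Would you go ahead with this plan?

The first consideration is whether the spiked cells will remain recognisable. SW480 cells express EpCAM, Accutase is generally gentle on surface epitopes, and commonly used EpCAM antibodies tolerate formaldehyde. Any serious loss of brightness should be apparent when the stained cells are used to set gates. Hoechst enters fixed cells readily, and unspiked blood will reveal leukocytes or debris falling into the target gate.

Fixation could spoil ammonium chloride lysis if the red cells were exposed, because fixed erythrocytes resist it. Here only the tumour cells are fixed, and they are washed before spiking, so that risk is small. Fixed cultured cells also differ from patients' circulating tumour cells in stiffness, fragility and antigen level. That would limit a claim about clinical sensitivity or live recovery, but the aim is to compare instruments, for which a stable target is useful.

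Losses during lysis, washing and slide handling would escape the staining controls and lower the percentage recovered. The figure will therefore describe the whole procedure with each sorter. However, both instruments receive the same preparation from the same donors in randomised order, so upstream losses should not favour either. Counting cells on slides also exposes poor drop timing or deflection that an electronic sort tally would miss. A 100 µm nozzle comfortably accommodates cells roughly 15 µm across.

Spike variation is another modest concern. Even if delivery followed Poisson statistics, 500 cells would vary by roughly 4 to 5%. This could obscure a very small difference, but twelve aliquots per instrument should reveal a substantial gap in recovery.

None of these risks seems likely to create a false ranking or conceal a large difference between the sorters. With reasonably high confidence, the comparison should go ahead as planned.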